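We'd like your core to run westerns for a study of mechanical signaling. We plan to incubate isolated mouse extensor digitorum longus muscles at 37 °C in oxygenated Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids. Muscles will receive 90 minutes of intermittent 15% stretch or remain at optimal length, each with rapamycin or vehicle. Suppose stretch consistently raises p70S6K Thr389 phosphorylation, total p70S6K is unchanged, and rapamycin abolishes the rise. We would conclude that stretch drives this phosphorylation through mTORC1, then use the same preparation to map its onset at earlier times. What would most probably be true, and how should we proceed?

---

My first concern is oxygen, because an isolated muscle at 37 °C depends on diffusion, and a hypoxic core could activate AMPK and suppress mTORC1. Mouse EDL is thin, however, the buffer is oxygenated, and 90 minutes is fairly short. The unstretched muscles share those conditions, and energy stress would tend to blunt Thr389 phosphorylation, so it is a poor explanation for a consistent rise.

Could the medium be supplying the signal? Amino acids support mTORC1 activity and the glucose is high, but both are identical across groups. They may set the baseline without accounting for the difference. Injury also crosses my mind, since 15% is a substantial stretch, but passive lengthening is much less damaging than lengthening an actively contracting muscle, and nothing described suggests deterioration.

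Next I consider what rapamycin establishes. Thr389 is a direct mTORC1 site, and an exposure this brief should largely spare mTORC2. Unchanged total p70S6K excludes a simple increase in protein abundance. Rapamycin will probably lower basal phosphorylation too, which the unstretched rapamycin group will reveal. Strictly, the result shows that the response requires mTORC1 and leaves the upstream sensor unidentified, but the proposed conclusion doesn't claim to identify one.

For earlier times, I wonder whether dissection and mounting could leave transient signaling that obscures the onset. Giving every muscle the same equilibration period and pairing each stretched muscle with a control collected at the same time should handle that.

I think it very likely that stretch is raising Thr389 phosphorylation through mTORC1, as proposed. I would go ahead with the westerns and use the same preparation for the time course, perhaps at 5, 15, 30 and 60 minutes, keeping 90 minutes as the positive reference.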